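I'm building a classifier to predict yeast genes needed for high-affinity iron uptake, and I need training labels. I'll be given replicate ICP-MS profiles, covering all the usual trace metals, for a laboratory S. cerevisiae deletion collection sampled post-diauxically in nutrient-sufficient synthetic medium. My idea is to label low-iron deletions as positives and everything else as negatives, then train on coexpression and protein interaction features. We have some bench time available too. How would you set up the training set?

Change the labels before you train anything. Your scheme could file FET3, FTR1 and CTR1 as negatives, teaching the model to reject the heart of the pathway. With that growth protocol, their deletions can leave iron and copper looking typical while molybdenum goes up, in some cases by a factor of two.

Using values adjusted for biomass and plate, form a candidate pool from strains with excess Mo together with those short of Fe or Cu. Take the collection median as your reference and control false discoveries at 5%. It remains an open question whether this finds more new genes than other routes would.

Don't turn the pool straight into positives, or you may end up predicting mitochondrial dysfunction, which can also elevate Mo. Spend your bench time on iron-chelator sensitivity, iron-regulon expression, recovery with added iron or copper, and glycerol growth with and without those additions, interpreting them as a whole. Known mitochondrial and vacuolar ATPase mutants need a direct uptake assay.

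An unremarkable Mo value doesn't establish a negative either. Use confirmed candidates as positives, use strains with demonstrated normal uptake as negatives, and leave the remainder unlabeled.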